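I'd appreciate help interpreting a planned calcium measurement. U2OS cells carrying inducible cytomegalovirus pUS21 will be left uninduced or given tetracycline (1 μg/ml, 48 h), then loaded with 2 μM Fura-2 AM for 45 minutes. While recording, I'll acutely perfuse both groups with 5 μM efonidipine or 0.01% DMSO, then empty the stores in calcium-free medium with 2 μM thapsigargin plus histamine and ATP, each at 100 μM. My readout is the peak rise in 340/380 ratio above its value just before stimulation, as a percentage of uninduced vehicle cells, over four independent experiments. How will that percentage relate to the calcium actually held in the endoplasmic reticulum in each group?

Fura-2 reports cytosolic calcium. With external calcium absent, reuptake blocked by thapsigargin and IP3 receptors opened by the agonists, the peak mainly reflects calcium leaving the endoplasmic reticulum. Could efonidipine distort this by moving the baseline? It would take a shift large enough to compress the dye's response or alter store loading. That is unlikely with brief exposure in non-excitable U2OS cells, whose resting calcium depends little on voltage-gated channels, and subtracting the ratio just before stimulation removes any small offset.

Your percentage is therefore a fair relative index of releasable store calcium in all four groups. The scale is only roughly proportional, so 60% means substantially emptier stores, though not exactly 40% less calcium.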